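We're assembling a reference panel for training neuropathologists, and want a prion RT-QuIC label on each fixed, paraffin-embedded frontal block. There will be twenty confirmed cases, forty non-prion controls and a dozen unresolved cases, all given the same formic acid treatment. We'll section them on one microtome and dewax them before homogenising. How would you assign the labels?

Formic acid lowers seeding and could skew a comparison, but your groups are treated alike.

More troubling is that positives and negatives share a tool ahead of a very sensitive amplification. Anything transferred then becomes part of the sample, so a wrong result can be reproducible.

Your blade could thus put a prion label on an unaffected brain. Loading heavily to compensate for fixation adds risk: dewaxed tissue amplifies at 10⁻² to 10⁻³, but in some laboratories negatives react there as well, for reasons still unknown.

Spend two new blades on every block, the first for defacing and the second for sampling. Titrate the known cases and all forty controls, and recut any suspicious sample that way instead of merely rerunning it. Once carry-over is excluded, assign labels at the single dilution that best distinguishes cases from controls, beginning with 10⁻⁴ tissue (1:1,000 of a 10% homogenate). Leave unresolved cases that react only when more concentrated unlabelled until another method confirms them.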